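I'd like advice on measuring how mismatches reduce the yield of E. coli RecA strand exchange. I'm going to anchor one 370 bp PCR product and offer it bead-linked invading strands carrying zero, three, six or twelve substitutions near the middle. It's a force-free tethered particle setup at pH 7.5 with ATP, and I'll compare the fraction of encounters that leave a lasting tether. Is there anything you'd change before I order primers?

Change the target's ends. With a short blunt duplex at pH 7.5, experience at the bench says even your perfect match will rarely stick, leaving little for mismatches to reduce. Pair the anchored strand with a shorter outgoing strand so that 35–40 nucleotides stay exposed at both ends, complementary to every invading strand. The perfect match should then give stable tethers in roughly 10–20% of encounters. Capture might begin on a tail, so compare your variants by completed products, counting only wash-resistant tethers that move like a full-duplex standard.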